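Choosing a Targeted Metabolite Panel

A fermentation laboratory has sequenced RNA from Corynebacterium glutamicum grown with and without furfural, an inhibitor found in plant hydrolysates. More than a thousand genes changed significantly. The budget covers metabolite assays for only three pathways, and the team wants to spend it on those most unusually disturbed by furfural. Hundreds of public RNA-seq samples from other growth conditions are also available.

Choose the panel only after correcting each fold change for the gene's transcriptional plasticity, its general variability across conditions. Raw rankings favor stress genes that swing widely under many treatments, so the assay budget may bypass a constrained biosynthetic pathway whose small shift is exceptional.

From the normalized, filtered public samples, calculate each gene's mean and standard deviation of log2(RPKM + 1), where RPKM is reads per kilobase per million. Fit standard deviation against mean by LOESS (span 0.7, degree 1). Plasticity (TP) is the residual plus the average fitted value.

For genes with adjusted P < 0.05, take the log2 fold change (LFC) and fit log10|LFC| against log10(TP) by LOESS (span 0.5, degree 1), separately for each direction. With residual e and mean fitted value m, calculate sign(LFC) × (10^e + 10^m). Confirm that score magnitude no longer tracks TP, then run preranked enrichment and shortlist the leading pathways.

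Pathway-level validation remains limited, so report the Wald ranking too, and treat the metabolite assays as an independent test.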